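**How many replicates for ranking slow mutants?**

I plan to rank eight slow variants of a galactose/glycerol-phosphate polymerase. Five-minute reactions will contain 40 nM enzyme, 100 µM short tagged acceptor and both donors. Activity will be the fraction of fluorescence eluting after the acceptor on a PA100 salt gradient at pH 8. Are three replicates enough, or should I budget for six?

**Best answer**

First ask what shares the position you count as unreacted. When different species coincide, every replicate repeats the same misassignment. In DNA replication assays, a band credited to copies that restarted past damage can also hold copies of the opposite strand, which survive the selecting digest for unknown reasons.

Your acceptor peak will conceal short products. Galactose advances elution and glycerol-phosphate delays it, cancelling over five or more repeats, so slow variants can look dead.

Score these extensions on a 25% polyacrylamide gel, with acceptor, no-acceptor and single-transfer controls. Confirm that known short products separate, then image fluorescence and stain with Alcian blue and silver. Start with triplicates, and let their scatter decide whether you need more.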